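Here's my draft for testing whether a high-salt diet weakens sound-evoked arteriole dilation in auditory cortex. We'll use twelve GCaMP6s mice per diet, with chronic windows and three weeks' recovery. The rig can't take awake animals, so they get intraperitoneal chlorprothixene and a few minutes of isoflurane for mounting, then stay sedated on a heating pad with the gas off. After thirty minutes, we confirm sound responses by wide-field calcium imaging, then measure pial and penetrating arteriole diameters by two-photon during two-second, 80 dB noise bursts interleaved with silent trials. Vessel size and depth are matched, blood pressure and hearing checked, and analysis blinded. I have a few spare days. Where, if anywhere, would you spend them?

Between the noise burst and the diameter measurement, the signal must pass through the ear, cortical neurons, the messengers they release and finally arteriolar smooth muscle. Hearing checks cover the first stage and calcium imaging the second. Three weeks of recovery limits surgical inflammation, while silent trials, vessel matching and blinding protect the final measurement. What establishes that the vessels can respond in between?

Isoflurane dilates cerebral arteries and could leave little room for further widening. However, a few minutes of exposure followed by thirty minutes without gas should leave little residual effect, and the heating pad deals with cooling.

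Chlorprothixene stays throughout the recording, and it reaches vessels as well as neurons. Besides dopamine receptors, it blocks α1-adrenergic, serotonin, histamine and muscarinic receptors. It could therefore reduce resting tone, lower perfusion pressure and interfere with the pathways that contribute to evoked dilation. Cortex can remain clearly responsive to sound while its arterioles barely move, so a good wide-field signal would not settle this, although results differ between labs on whether chlorprothixene suppresses dilation in this way. Nor would normal blood pressure exclude a local vascular effect.

Does giving both groups the same drug solve it? Only if a measurable response survives. If dilation in control mice is already near zero, salt has nothing left to weaken, and twenty-four carefully analysed animals could produce a null result that says nothing about diet. I cannot tell from the draft whether suppression would be that severe, but none of the existing checks would warn you before the main recordings.

I would spend the spare days on two or three normal-diet mice with healed windows, using the exact sedation, timing and stimulus, and asking whether both pial and penetrating arterioles dilate clearly beyond their silent-trial fluctuations. If the response is repeatable and large enough for a partial reduction to be resolved, run the study unchanged. If calcium responses are present but dilation is weak or absent, switch to another regimen, such as low-dose dexmedetomidine-based sedation, and require it to pass the same test before committing the diet cohorts.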